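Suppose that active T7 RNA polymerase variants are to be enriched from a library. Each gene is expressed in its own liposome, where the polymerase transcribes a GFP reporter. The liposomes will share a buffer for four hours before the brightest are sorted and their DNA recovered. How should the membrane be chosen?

Each compartment is judged by a signal assumed to originate within it. That assumption fails when the responsible agent spreads, as when a brain tracer infects neurons beside the injection site and their connections are misassigned. In guanylate kinase selections, inactive liposomes benefit from active neighbours, probably through escaping nucleotides. That calls for about 30 mol% cholesterol and a mixing test with separately prepared populations.

Such sharing, however, needs a product that can cross the bilayer. Here the polymerase, its transcript and GFP are all macromolecules, which intact liposomes retain, and RNA polymerase selections work without cholesterol. Choose the membrane for good expression, for example DOPC/DOPE/DOPG/cardiolipin at 50/36/12/2 mol%, and sort as usual.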